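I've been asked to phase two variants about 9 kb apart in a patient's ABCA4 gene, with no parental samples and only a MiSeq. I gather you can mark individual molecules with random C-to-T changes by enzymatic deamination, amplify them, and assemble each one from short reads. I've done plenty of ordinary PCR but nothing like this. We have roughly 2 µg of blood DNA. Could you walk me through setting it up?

I'd use allele-specific long-range PCR, since deamination takes considerable optimisation for just two variants.

Design two primers, each ending on one allele of the first variant, and pair each with a common primer beyond the second. Use 50 to 100 ng DNA, LongAmp Taq, about 30 cycles and 9 minute extensions at 65°C. Find discriminating annealing temperatures by gradient, using normal DNA, which shouldn't amplify with the mutant primer.

Gel-purify, tagment and sequence each product separately. They should carry opposite alleles at the second site. Mixed calls suggest mispriming or chimeras, so raise stringency and reduce cycles.

If discrimination fails, outsource nanopore sequencing of a spanning amplicon. Deamination suits larger projects: you copy with equal dCTP and 5-methyl-dCTP, convert with TET2 and APOBEC, dilute to a few hundred amplifiable molecules, amplify, sequence and assemble by mutation pattern. Use that nucleotide mix in the PCR after conversion too, alongside a standard-dNTP control, since converted templates this long may otherwise barely amplify.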